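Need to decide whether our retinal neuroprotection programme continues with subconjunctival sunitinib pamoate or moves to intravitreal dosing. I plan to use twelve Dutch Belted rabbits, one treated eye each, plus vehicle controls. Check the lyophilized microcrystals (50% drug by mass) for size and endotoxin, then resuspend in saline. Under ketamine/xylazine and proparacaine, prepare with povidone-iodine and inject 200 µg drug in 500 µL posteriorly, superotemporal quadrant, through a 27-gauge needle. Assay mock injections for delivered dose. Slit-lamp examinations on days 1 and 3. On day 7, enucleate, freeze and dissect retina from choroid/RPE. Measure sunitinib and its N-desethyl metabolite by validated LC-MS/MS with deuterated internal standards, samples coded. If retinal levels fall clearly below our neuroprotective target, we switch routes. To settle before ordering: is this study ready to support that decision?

For low retinal levels to count against the route, we need to know that the dose stayed where we put it. Here we are placing 500 µL under the conjunctiva of an eye whose entire vitreous holds roughly 1.5 mL. That volume can be injected, but it raises a large bleb that may leak through the needle track and spread well beyond the posterior quadrant. Crystals lost into tears or carried forward contribute little to sustained delivery across the posterior sclera. Mock injections tell us what leaves the needle, so they would miss this loss, and the bleb will probably have subsided before the first slit-lamp examination.

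Does the formulation need that much fluid? At 50% loading, 200 µg of drug means only 400 µg of solids. In 50 µL, that becomes 8 mg/mL, or under 1% solids, which should pass through a 27-gauge needle if the crystals are well dispersed. The planned sizing and mock injections would reveal clogging or settling losses. We therefore gain little from the larger volume.

Melanin is another concern, because sunitinib binds it strongly. However, pigmented rabbits are appropriate for predicting behaviour in human eyes, and separating retina from choroid/RPE removes the main pigment reservoir. Some carryover could inflate the retinal result, so a narrow pass would be less persuasive, but it would not cause a mistaken switch. Freezing limits redistribution after death, and the validated assay includes the active metabolite. Sampling only on day 7 misses the early peak, but a depot that cannot maintain the target for a week is unlikely to suit sustained neuroprotection.

Before ordering, I would make one change and deliver the same 200 µg in about 50 µL. I cannot predict how much would escape from the larger bleb, but I am fairly confident that it creates an avoidable risk of underdosing the retina and abandoning a workable route. The rest of the study can stand.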